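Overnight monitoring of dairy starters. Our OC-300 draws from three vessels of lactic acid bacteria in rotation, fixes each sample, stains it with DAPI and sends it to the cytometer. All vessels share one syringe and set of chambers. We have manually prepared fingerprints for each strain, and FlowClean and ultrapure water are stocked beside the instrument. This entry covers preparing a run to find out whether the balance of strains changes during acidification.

1. **Fill the wash bottle with 1% FlowClean.** Mix 5 mL with 495 mL of ultrapure water, even though the product is sold ready to use. This choice matters most. Neat and 10% cleaner can alter fingerprints, imitating a change in the starter, probably because traces of protease and detergent attack the next sample during incubation. Neat cleaner also removes cells little better than water.

2. **Wash after every measurement, then rinse twice with ultrapure water.** Include all sample-contacting ports, chambers and tubing, the syringe and the cytometer connection. Water alone probably leaves adherent cells on these surfaces.

3. **Start three to four hours early.** Initial counts may be unstable. Follow a pre-fixed reference, since live cells drift in buffer. Prolonged stirring can split even fixed clumps, raising counts and lowering forward scatter.

4. **Alternate culture and ultrapure water for about ten pairs.** Use working density and the whole staining workflow. Test strains separately where possible, because the wash helps some organisms more than others.

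5. **Calculate carryover.** The percentage is 100 × blank cell concentration / preceding sample cell concentration. Expect about 1–4%. Do not strengthen the cleaner in pursuit of 0.1%, which is unrealistic for this wash.

6. **Compare DAPI versus forward-scatter plots with manual preparations and water-only washing.** A clean blank cannot show that cells are unharmed. Adopt the weakest solution that gives near-minimum carryover and patterns within replicate variation.

7. **Flag small populations.** Anything at a few percent of its concentration in the preceding sample may have come from that sample.

The evidence for 1% is narrow, and weaker solutions and extra rinses remain untested. Repeat steps 4 to 6 for new strains, sticky samples, or another stain or cleaner. Continue the cytometer's routine maintenance cleaning.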